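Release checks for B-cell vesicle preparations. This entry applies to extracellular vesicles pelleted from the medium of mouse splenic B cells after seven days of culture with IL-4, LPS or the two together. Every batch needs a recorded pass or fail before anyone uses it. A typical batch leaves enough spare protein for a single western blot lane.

1. **Choose the marker from the stimulus.** Use CD9 for IL-4 alone and for any comparison across all three conditions. CD81 is an alternative only when LPS is present. IL-4-only vesicles do not reliably show CD81 or CD63, whatever the cell surface carries, so demanding either can fail sound batches. CD63 is strong only with both stimuli.
2. **Pilot the antibody in every group.** The pattern has limited, qualitative support. For other ages, species, stimuli or durations, compare all three markers.
3. **Process cell-free medium in parallel.** Serum can contribute CD9.
4. **Load about 10 µg, non-reduced, beside lysate, and stain with Ponceau.** Reduction can destroy tetraspanin epitopes, and staining exposes underloading.
5. **Cut near 50 kDa.** One lane then reports both the tetraspanin (CD9 runs at 22–27 kDa) and calnexin (about 90 kDa), which indicates debris.
6. **Pass batches with clear marker above the medium control and no detectable calnexin.** The lysate must show calnexin for its absence to count. If CD9 is missing, run a known positive to exclude antibody failure.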